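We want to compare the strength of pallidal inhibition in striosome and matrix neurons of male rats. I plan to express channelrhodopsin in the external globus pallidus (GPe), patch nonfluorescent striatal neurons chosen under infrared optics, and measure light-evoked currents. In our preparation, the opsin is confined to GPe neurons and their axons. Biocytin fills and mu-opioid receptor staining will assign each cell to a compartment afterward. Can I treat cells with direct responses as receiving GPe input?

You can. Recipient status is uncertain when it rests on AAV1-Flpo traveling from GPe to activate a striatal reporter. That labeling favors matrix, like GPe boutons, but varies between labs, needs checking against bouton and retrograde tracer maps, and identifies only putative recipients.

You are choosing unlabeled cells and measuring synaptic input itself, so viral travel plays no part in identifying them. Confirm that responses are monosynaptic and GABAergic as usual, keep illumination consistent, and compare current amplitudes between neighboring striosome and matrix neurons as planned.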